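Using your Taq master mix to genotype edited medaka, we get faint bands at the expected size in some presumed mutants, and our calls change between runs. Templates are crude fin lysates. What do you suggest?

My best bet is a little wild-type DNA or weak mispriming, made erratic by variable lysates. I'm assuming your band should be absent in homozygous mutants.

1. Carryover from clipping or old PCR products gives sporadic faint bands. Clean tools between fish with 10% bleach, rinse well, use fresh reagent aliquots and set up away from gels.
2. Primers can extend on mutant DNA, especially across small indels. Try an annealing gradient up to 8 °C above your current setting, and use about 30 cycles. If mispriming persists, lower magnesium can suppress it, so try 0.8 to 1.0 mM MgCl₂ with standalone Taq and magnesium-free buffer. The window is narrow and may not hold for your primers, so check that sequenced mutants go blank while heterozygotes still amplify.
3. Crude lysate can inhibit Taq, making carriers look mutant. Dilute it 1:10 and use 1 µl per 20 µl reaction. Inactivate any proteinase K at 95 °C for 10 minutes, and include an unrelated control amplicon.

To separate these, run a few troublesome samples in duplicate, neat and at 1:10, alongside water, a lysis blank and sequenced wild-type, heterozygous and mutant fish. Bands in the blanks mean contamination, a band from cleanly prepared mutant DNA suggests mispriming, and stronger bands after dilution mean inhibition.

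If these are injected F0 fish, faint bands may be real mosaicism, so establish genotypes in the F1.

If calls still vary, amplify across the edit and Sanger sequence. Keep the doubtful fish individually identifiable until then.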